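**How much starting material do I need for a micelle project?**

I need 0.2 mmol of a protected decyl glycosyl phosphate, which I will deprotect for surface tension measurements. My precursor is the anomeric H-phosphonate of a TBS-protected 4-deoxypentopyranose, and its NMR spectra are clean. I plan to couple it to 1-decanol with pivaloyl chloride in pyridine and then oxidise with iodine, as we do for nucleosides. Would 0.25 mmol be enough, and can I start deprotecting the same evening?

**Best answer**

Your phosphorus sits on the anomeric position of a reactive, silylated deoxy sugar. Once it is activated, pyridine can displace it, making an N-glycosyl pyridinium salt a major by-product. Use 2,6-lutidine, whose methyl groups hinder that attack, for both the coupling and the iodine solution, since either stage could be responsible. Follow the coupling by ³¹P NMR, allow about a day, and oxidise once it is complete. Budget for roughly 40% yield, which means at least 0.5 mmol. That estimate rests on one related sugar, so try a small portion first.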